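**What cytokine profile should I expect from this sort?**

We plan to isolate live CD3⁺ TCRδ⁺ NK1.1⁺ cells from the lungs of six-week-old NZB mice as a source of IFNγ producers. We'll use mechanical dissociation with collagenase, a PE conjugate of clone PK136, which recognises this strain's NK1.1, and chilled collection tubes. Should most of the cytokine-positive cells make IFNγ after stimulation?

**Best answer**

The usual objection is that many strains don't stain for NK1.1 at all, but your clone recognises yours.

What remains open is whether a link between marker and function survives a move to another background. A reagent can stain beautifully while selecting things that its original validation never encountered. The dye QUMA-1, for example, reports folded RNA in human cells, but draws much of its signal from DNA in fixed malaria parasites.

Your competing source would be IL-17-biased cells. If they carry NK1.1 in NZB, you'll get fewer IFNγ producers than expected, and might wrongly call that subset defective.

For NZB this is only a suspicion. However, NK1.1 is known to favour CD27⁺, IFNγ-biased cells in C57BL/6J and CD27⁻, IL-17-biased cells, especially lung Vγ6⁺ cells, in FVB/n, where you should sort on CD27 without it. Plot NK1.1 against CD27 in your lungs, ideally beside C57BL/6J. Stimulate retained and rejected fractions for three hours with PMA, ionomycin and brefeldin A, and stain for IFNγ and IL-17A. Require NK1.1 only if the purity gained justifies the cells lost.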